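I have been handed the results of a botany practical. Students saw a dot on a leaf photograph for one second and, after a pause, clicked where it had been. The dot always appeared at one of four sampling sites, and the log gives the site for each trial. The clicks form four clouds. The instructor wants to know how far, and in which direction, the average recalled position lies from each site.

Would four centers impose an answer here? They would if dots had been scattered everywhere and I were asking how many regions attract memory. A prototype fit can undercount and misplace those regions, so I would pass reproductions from person to person and map the whole density. But these four groups come from four logged targets, and the question concerns only those targets. There is no count to discover. I will average the clicks by student and site, subtract the true coordinates, and report each mean offset with its uncertainty across students.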